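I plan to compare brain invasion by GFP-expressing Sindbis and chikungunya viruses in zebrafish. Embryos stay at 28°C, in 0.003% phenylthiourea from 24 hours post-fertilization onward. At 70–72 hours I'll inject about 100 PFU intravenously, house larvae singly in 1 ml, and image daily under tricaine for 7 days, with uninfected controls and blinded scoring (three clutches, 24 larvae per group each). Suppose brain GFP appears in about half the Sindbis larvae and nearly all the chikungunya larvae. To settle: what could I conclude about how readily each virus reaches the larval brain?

Your comparison uses the same route, age, nominal dose and reporter, so the question is whether anything else would favour one virus enough to give this gap. Phenylthiourea is a candidate, since it affects thyroid function and autophagy as well as pigment. However, both groups receive the same standard concentration, so it would have to help or hinder one alphavirus selectively enough to nearly double the difference in incidence. A modest shift in both is much more plausible, and the clearer view of the brain helps your scoring.

You could also miss Sindbis infections if its GFP were dimmer or lost during replication. That would have to hide nearly half of all its brain infections, which is unlikely with a week of daily imaging if peripheral GFP is bright in those same larvae. Peripheral signal also confirms that the injections took.

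Finally, fluorescence in vessels or overlying tissue can look like brain signal at low magnification. Confocal stacks of some positive larvae will show whether it lies in neural tissue, which matters if you want to claim passage beyond the vessel wall.

You could reasonably conclude that this chikungunya construct establishes detectable brain infection more readily than this Sindbis construct after about 100 PFU intravenously, in phenylthiourea-treated larvae at 28°C. Roughly 36 of 72 against nearly all of 72 is a substantial difference. It doesn't identify the entry route or show more efficient barrier crossing, because greater peripheral replication or better growth after entry could also contribute.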